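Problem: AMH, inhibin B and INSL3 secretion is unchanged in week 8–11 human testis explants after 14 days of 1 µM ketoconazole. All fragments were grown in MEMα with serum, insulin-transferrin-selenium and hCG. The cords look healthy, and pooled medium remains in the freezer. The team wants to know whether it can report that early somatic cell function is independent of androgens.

Repeat the culture with hCG removed from the base medium before drawing that conclusion.

Likely cause: hCG can mask ketoconazole's effect, possibly by driving steroid production through an incomplete block. The explants may never have lacked androgen.

Diagnosis: Assay the frozen pools for testosterone and androstenedione by LC-MS/MS. Percentage suppression is 100 × (1 − treated/same-fetus vehicle mean). Young tissue should lose roughly two-thirds of its testosterone output.

Remedy: Allocate fragments from every fetus to vehicle, 1 µM ketoconazole and a separate 1 IU/mL hCG control, keeping DMSO at 0.1%. Renew the medium every 48 hours and combine each fragment's collections through day 14. Unstimulated output is sufficient for this, even in the second trimester.

Interpretation: Read the three hormones only after paired tests confirm suppression. Before week 12, expect them to fall by a quarter or more, even if staining looks normal. Check specificity with 1 µM flutamide, which should lower them without changing testosterone.

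Caution: Masking is poorly documented and experience varies among labs. Verify it by testing vehicle and ketoconazole in both media.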